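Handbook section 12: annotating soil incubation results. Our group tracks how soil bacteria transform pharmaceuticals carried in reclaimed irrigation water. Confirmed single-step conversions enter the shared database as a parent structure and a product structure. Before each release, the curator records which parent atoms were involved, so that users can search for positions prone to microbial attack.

These entries arise from identifying products without recording co-reactants, so any atoms gained have no listed origin.

1. **Use maximum common substructure (MCS) alignment.** RXNMapper tends to give about threefold more partly correct annotations on such entries, probably by reusing parent atoms in added groups. LocalMapper is an acceptable alternative because its accuracy resembles that of MCS.
2. **Standardise charges and tautomers, then compare size and containment.** This sorts additions, eliminations and complex changes.
3. **Label where the reaction begins, as experts do.** Additions take the atom gaining a neighbour. Eliminations take the departing carbon or a departing heteroatom's retained neighbour, but carboxylic ester hydrolysis takes the carbonyl carbon. Review complex changes manually, because they are least reliable.
4. **Include symmetric atoms and save the rule applied.** This makes errors traceable.
5. **Audit about 140 random entries.** The mapper ranking derives from one collection and may differ for soil. List exact, partial and neighbour-only agreement separately, since mere overlap conceals invented sites. Check partial agreements for parent atoms assigned to new groups.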